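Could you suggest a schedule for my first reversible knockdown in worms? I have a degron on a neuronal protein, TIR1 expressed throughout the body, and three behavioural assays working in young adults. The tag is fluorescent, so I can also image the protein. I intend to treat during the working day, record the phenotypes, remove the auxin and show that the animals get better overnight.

Give each assay its own timeline before fixing the treatment length. Behaviour can outlast a protein by many hours, and the protein can stay scarce for days after auxin is gone. The worst point for some functions may therefore come during your intended recovery period.

1. Keep young adults on auxin for durations spanning about 1 to 24 hours, timed so that all are tested at the same age. Note when each behaviour first declines. This step matters most, and needs repeating if you change life stage.
2. Take the shortest exposure that gives the defect you care about. Any behaviour with a later onset will probably look fine at removal but remains at risk.
3. Image the protein after that exposure, counting every hour it stays low as depletion time.
4. Run all three assays at removal and one and two days later, beside controls of equal age.
5. Report each separately as unaffected, recovering, persistently impaired or delayed in onset.

Late decline is less likely if your protein returns quickly or an assay directly tracks its activity.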